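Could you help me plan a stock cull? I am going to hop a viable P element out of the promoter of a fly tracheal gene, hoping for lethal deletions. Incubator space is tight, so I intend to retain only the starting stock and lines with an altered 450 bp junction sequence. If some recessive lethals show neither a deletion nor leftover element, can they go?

Hold them for one more cross, because they may be the alleles you want. Your junction read would miss a tiny indel a kilobase or two away, a possibility so far documented for only one insertion.

Put each lethal chromosome, and the starting chromosome, over a deficiency spanning the tracheal gene. When both survive, look elsewhere for the lethal. When only the excision dies, read the complete gene and flanks in both stocks, regarding any difference as a candidate rather than a proven cause. Give those lines the incubator space.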